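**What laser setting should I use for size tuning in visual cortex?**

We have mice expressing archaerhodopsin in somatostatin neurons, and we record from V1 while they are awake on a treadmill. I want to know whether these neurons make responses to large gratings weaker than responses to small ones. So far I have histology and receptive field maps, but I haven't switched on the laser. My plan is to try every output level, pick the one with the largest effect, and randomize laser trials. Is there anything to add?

I would change how you pick the level. Awake cortex needs inhibition to hold recurrent excitation steady. In mouse auditory cortex, suppressing interneurons too hard can remove sensory responses and leave bursting that does not recover. If your search did that to V1, randomizing would only compare two conditions in an altered network. You might conclude that the cells do little because the activity they normally regulate was already disturbed.

The evidence is thin. The lasting change is an unquantified observation with halorhodopsin, its masking of tuning effects is an inference, and other labs' experience with bright light is mixed. With transgenic archaerhodopsin, quite bright light can have only moderate effects. You therefore need to judge by spikes and test your own preparation.

1. Before the first pulse, record spontaneous activity and responses to a reference set of gratings. Look for sustained firing. If you see quiet stretches broken by bursts, consider bleeding, drilling heat, or repeated penetrations.
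2. With the screen blank, deliver brief pulses, beginning very low. Stop at the first level that clearly lifts population firing, and use it for the whole experiment.
3. Compute 100 × (on − off)/off from those spontaneous rates. The auditory working range is 25–100%, but it needs reassessing for your area, depth, and opsin.
4. Interleave laser and control trials across grating sizes. Subtract each condition's own prestimulus baseline before comparing size tuning curves.
5. Repeat the reference recording, laser off, after calibration and when you finish. Compare firing rate, burstiness, and visual responses with the originals during similar running behavior.

If those measures shift and stay shifted, a null tells you little about normal V1. Repeat gently, preferably in an unexposed mouse, before considering more power. If they hold, interpret the tuning comparison, remembering that partial suppression may give a partial effect and that a null cannot rule out a role.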